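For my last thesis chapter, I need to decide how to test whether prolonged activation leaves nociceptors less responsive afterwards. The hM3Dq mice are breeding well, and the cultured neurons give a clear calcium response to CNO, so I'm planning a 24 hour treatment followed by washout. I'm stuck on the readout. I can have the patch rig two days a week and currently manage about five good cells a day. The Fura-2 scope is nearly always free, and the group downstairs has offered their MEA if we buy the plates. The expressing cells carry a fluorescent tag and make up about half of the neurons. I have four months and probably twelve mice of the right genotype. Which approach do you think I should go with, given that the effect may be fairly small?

I'd make patching the main readout and run Fura-2 on spare coverslips. One mouse a week and ten cells per mouse gives you about 120 cells in twelve weeks, with a month spare. That can detect roughly 0.5 to 0.6 standard deviations, and it measures ramp responses and repetitive firing directly. Both can show adaptation when step rheobase doesn't move, probably because an abrupt step outruns sodium channel inactivation.

Split every prep between CNO and vehicle, using the lowest concentration that gives a full calcium response, often 1 to 10 µM. Patch tagged cells of similar size, blind, with both treatments each day. Stagger dosing so that exposure and washout match, recording within an hour of washing if the acute response has ended. Measure resting potential, then hold at -60 mV. Give 1 s ramps, raising the peak by 10 pA until the cell fires or you reach 1 nA, then 1 s steps up to four times step rheobase. Choose ramp rheobase as your primary outcome, keeping cells that fire only to steps as censored at 1 nA. Also report the fraction firing to ramps and area under the spike count curve over a fixed current range, and account for mouse in the analysis.

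Imaging adds hundreds of cells, with untagged neighbors as an internal comparison. Use graded field stimulation or roughly 10 to 30 mM KCl, finishing with 50 mM to identify viable neurons. I'd keep it secondary because a day of Gq signaling could change calcium handling without changing firing. Don't use CNO as the test stimulus, since receptor desensitization would look like your effect. Include CNO-treated cultures from hM3Dq-negative littermates, and check for bleed-through if your tag is green.

Use the first two mice to confirm that CNO actually makes the cells depolarize and fire, and that this stops after washout. Your calcium response could come entirely from stores, and slow firing without sustained depolarization may not trigger adaptation. If depolarization is weak or brief, add 24 hours in 30 mM KCl as a comparison.

If your patch yield falls well short, promote imaging with field stimulation to the main assay, though brief pulses may miss adaptation. The MEA is better if the time course of adaptation and recovery becomes the question, but it needs dense cultures and can't readily identify tagged cells, so I'd only buy plates if downstairs already has DRG recordings working.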